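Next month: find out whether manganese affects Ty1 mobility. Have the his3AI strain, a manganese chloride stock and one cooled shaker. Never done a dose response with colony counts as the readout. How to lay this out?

I'd run a small pilot to find the tolerated doses, growth rates and plating volumes, then a full experiment on three separate days. Expect a decrease, since elevated manganese inhibits Ty1 reverse transcription.

For the pilot, try 0, 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 mM MnCl2, with three cultures each. Add filter-sterilized stock to cooled medium, equalize the added volume with water, and watch for precipitate. Synthetic complete gives better control over metals, while YPD is fine if your baseline data come from it. Tolerance depends on the medium, so stick to one batch.

For the main runs, choose zero plus five doses spanning the effect while still allowing decent growth. Grow six independent colonies at 30°C, where transposition is low, and split each across all doses at about 5,000 cells per mL in 3 to 5 mL. That makes 36 tubes. Plate some of each starter to check for existing His+ cells. Shake at 20°C with positions randomized, and if space is short, run fewer colonies at a time with every dose represented.

Harvest each dose at the same mid-exponential density, about 10 million cells per mL, so all complete the same number of generations. Allow roughly two days, longer for slower cultures. Plate immediately, because saturation or regrowth can lower the His+ fraction and distort the dose response.

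Wash the cells in water, plate a dilution on YPD to give 100 to 200 colonies, and plate two amounts on medium lacking histidine, initially about 2.5 million and 25 million cells. If colonies are scarce, grow larger volumes for the same time and plate 100 million. Leave added manganese out of the plates and count after three days at 30°C. Budget about 150 plates per run, including duplicate YPD plates.

Divide His+ per mL by viable cells per mL, and plot every culture and the medians on a log axis, with growth alongside. Keep zeros, marking them at the detection limit, and compare doses within each starter. A decline where growth is normal is the convincing result. If it appears only at millimolar doses, add a matched magnesium chloride control to check specificity.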